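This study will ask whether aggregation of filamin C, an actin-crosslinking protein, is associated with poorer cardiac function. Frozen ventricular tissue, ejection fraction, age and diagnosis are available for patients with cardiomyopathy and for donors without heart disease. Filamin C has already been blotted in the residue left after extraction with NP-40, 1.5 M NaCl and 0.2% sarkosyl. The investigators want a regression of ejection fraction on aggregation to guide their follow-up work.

The existing blots will not define aggregation. Their residues are expected to retain actin and normally bound filamin C. Loss of that large pool could conceal a rise in aggregates and give the regression the wrong sign.

The predictor will come from a stringent pellet, prepared at 0–4 °C in 50 mM HEPES, pH 7.5, with the pellet carried forward at each stage.

1. We will lyse a 10% homogenate in 0.5% Triton X-100, centrifuge at 20,000 × g for 20 minutes, resuspend and repeat.
2. We will wash twice in 1.6 M sucrose containing 0.5% Triton. These and subsequent spins will run at 130,000 × g for 45 minutes.
3. We will incubate for 16 hours in 1 M NaCl with 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride, then spin and wash without DNase.
4. We will wash twice in 0.5% sarkosyl.
5. We will dissolve the residue in 8 M urea with 1% SDS.

No study sample will be processed until pilot myocardium meets two conditions together: actin is undetectable in the pellet, and a known aggregate is retained. Washes will be strengthened if actin persists and eased if the aggregate is lost.

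Homogenate, mild pellet and stringent pellet will be blotted for every heart. Stringent bands too faint to quantify will be scored present or absent by a blinded reader. Ejection fraction will be regressed on the stringent result, adjusting for age and diagnosis.

We will also test whether positive hearts have weaker mild-pellet bands, overall and within each diagnosis. With unchanged totals, that pattern would fit a shift from functional to aggregated protein without proving it.

Evidence for such masking is narrow, and its application to filamin C is an inference. Because stringent washing removes some true aggregates, negative hearts will be described as having none detected.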